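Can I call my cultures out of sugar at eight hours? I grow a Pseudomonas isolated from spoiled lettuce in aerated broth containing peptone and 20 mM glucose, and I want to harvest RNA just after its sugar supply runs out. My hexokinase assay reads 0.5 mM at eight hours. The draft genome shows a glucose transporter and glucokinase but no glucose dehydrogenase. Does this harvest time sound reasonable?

Measure gluconate alongside glucose, and choose your harvest time from their sum. Many pseudomonads oxidize glucose to extracellular gluconate and feed on that afterwards. Your assay misses it, although it retains all six carbons.

Collect uninoculated broth and cell-free supernatants from early growth into stationary phase, sampling closely around eight hours. Use separate enzymatic assays or proton NMR with an internal standard, and check for 2-ketogluconate too. Add the three concentrations in mM to get S. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L, and the supply is exhausted when S approaches zero across replicates. Peptone may still support growth after that.

Suppose your eight-hour sample contained 13.5 mM gluconate. Then S would be 14 mM, and you would be harvesting with 70% of the sugar carbon still available.

Your genome does not settle this. In the similarly behaving genus Burkholderia, most of the glucose can become gluconate with no dehydrogenase annotated. How much your isolate converts is something only its supernatants can tell you.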